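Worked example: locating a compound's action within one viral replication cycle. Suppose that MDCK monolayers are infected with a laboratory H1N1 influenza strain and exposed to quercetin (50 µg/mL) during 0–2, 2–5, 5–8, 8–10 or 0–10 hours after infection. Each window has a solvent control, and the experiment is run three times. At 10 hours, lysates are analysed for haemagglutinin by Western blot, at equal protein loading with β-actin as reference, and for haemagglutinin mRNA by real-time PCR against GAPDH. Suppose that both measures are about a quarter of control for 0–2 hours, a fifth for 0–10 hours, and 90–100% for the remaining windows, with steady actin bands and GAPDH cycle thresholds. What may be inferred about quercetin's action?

Let's follow a virion through the cycle. It binds sialic acid, is taken up within tens of minutes, and fuses with an acidifying endosome. By roughly an hour its ribonucleoproteins are reaching the nucleus and starting transcription. Genome replication and most haemagglutinin synthesis follow over the next several hours. At 10 hours we are therefore reading essentially one round of infection, and only virions in the 0–2 and 0–10 hour groups met quercetin on their way in.

Now we take the cell's view. It receives about 165 µM quercetin, a substantial dose, and some may linger after the medium is changed. Could the early pulse really be acting later, or just making the cell sick? If so, cells dosed directly at 2–5 hours, when viral RNA synthesis is accelerating, should also show a large fall. They give 90–100% of control. Steady actin and GAPDH further argue against gross toxicity, and the matched solvent controls experience the same washes and temperature changes.

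We might also wonder whether quercetin oxidises or is metabolised before it can act in the later windows. It does decay in medium over hours, but each window starts with its own addition, and two hours was enough for a strong effect at the beginning. Decay could weaken the tail of the continuous exposure, but would hardly erase activity in all three later windows.

We can infer that quercetin acts mainly on an early event, within the first two hours. That window gives about 75% inhibition, nearly all of the 80% seen with continuous exposure, and the parallel fall in mRNA and protein fits fewer genomes establishing infection. Entry is the likeliest target, although timing alone cannot separate attachment, uptake, fusion, uncoating and nuclear import, or a viral target from a host one. Later haemagglutinin expression is largely spared, while assembly and release are not measured by these lysates.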